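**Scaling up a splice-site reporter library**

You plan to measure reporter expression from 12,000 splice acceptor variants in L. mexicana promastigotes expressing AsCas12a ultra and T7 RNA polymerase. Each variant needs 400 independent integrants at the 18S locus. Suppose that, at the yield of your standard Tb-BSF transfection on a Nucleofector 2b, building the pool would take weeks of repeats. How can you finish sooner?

Switch to the Lonza Basic Parasite kit protocol. Even with Cas12a cutting, Tb-BSF produces around 20-fold fewer transfectants per cell here, whereas the kit approaches 1%.

Adopt its reagent, cuvette and volume together. Add 10 µg of linearized donor and 10 µg of crRNA-4 template, in 20 µL of water, to 10⁸ cells in 100 µL of reagent. Deliver one X-001 pulse.

Your 4.8 million integrants require five cuvettes at 1%. Adjust that number using limiting dilutions from a trial cuvette, build the pool, and sequence it to check representation.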